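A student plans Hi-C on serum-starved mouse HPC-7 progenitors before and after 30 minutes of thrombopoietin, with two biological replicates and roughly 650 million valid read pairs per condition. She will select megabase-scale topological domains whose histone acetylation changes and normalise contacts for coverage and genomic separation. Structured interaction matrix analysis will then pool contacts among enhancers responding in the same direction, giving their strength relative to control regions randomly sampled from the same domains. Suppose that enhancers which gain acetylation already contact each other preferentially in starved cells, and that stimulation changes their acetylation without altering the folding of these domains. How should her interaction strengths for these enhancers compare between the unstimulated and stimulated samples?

Let's follow a cell through the experiment. It sits in starvation medium with these enhancers already tending to meet. Thrombopoietin arrives, signalling starts within minutes, and acetyltransferases modify nucleosomes at the enhancers. At 30 minutes, crosslinking captures the contacts. That is too little time for much redistribution through the cell cycle, and with prompt fixation we measure the intended state. By our supposition, the marks have changed while the folding has stayed the same.

Could acetylation alone make the contacts look stronger? More accessible chromatin might digest and ligate somewhat better. However, Hi-C does not select fragments by their acetylation, and coverage normalisation removes most changes in how visible a locus is. A false gain would need a substantial pair-specific bias surviving that correction, which is unlikely.

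We should also ask whether choosing enhancers by their response builds in a difference. They are chosen from acetylation data, independently of the contact counts, so scoring the same enhancers in both samples does not favour either. Controls from the same domains account for general compaction, and pooling at this depth should keep sampling noise modest.

We therefore expect her interaction strengths to be above the random controls in both samples, and by about the same amount. Plotted as stimulated against unstimulated, the domains should lie near the diagonal, with ratios near one. She would read this as thrombopoietin changing enhancer acetylation within contacts that already existed.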